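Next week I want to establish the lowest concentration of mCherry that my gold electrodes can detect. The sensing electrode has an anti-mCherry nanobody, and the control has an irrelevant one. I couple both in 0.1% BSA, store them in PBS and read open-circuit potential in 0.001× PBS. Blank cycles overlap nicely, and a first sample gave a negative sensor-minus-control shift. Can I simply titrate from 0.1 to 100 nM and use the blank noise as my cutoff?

That cutoff could count control movement as mCherry. Even BSA-blocked controls can become more positive after meeting proteins that rinse away, producing a negative difference while blanks look perfect.

Change the storage step: put both electrode types in 10 nM lysozyme in 1× PBS at 4 °C overnight. Afterward, wash with 1× PBS, allow 15 minutes in room-temperature blank buffer, then rinse and baseline in 0.001× PBS. Incubate standards for 15 minutes at physiological ionic strength, repeating that rinse and readout.

The supporting evidence is slim, so run treated and PBS-stored controls through the entire titration and mCherry-free matrix. Treated controls should stay inside the blank range. If both sets do, the treatment is unnecessary.

View the individual traces to make sure the anti-mCherry electrode carries the trend, and challenge it with unrelated proteins. Because mCherry is acidic, positively charged lysozyme might associate with it. Try other dilute protein blockers if the control responds or binding weakens.

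Your detection limit is the lowest concentration reliably falling more than three standard deviations below the protein-exposed control mean.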